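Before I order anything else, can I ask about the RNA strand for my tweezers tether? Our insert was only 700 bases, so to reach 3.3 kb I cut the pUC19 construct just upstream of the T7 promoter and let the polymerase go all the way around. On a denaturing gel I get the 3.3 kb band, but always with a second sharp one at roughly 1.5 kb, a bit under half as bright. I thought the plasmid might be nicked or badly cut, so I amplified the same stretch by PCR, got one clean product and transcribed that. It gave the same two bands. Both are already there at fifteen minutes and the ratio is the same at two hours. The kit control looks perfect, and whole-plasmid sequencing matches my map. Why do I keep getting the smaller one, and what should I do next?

Your polymerase is most likely stopping inside the pUC19 replication origin, which can act as an unannotated T7 terminator. The PCR product carries the same sequence, and the constant ratio argues against degradation. Check on your map that 1.5 kb from the promoter, about 800 bases past the insert, falls within the origin. Since staining follows mass, dividing each band's intensity by its length shows that roughly half your transcripts are stopping early, which fits this cause.

The exact stop is uncertain and the effect may depend on the origin's orientation, so confirm it before ordering. Cut your present template just before the origin and, separately, about 2 kb from the promoter. The first should give one band, while the second should retain the 1.5 kb product.

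I'd then replace the backbone portion. Join your promoter and insert to about 2.6 kb of sequence known to transcribe well, such as part of a long coding region used for mRNA production. End the template before the origin with a cut or reverse primer, and make sure it has only one T7 promoter. Avoid hairpins followed by T runs, since the new sequence may have its own stops. Before building it or ordering matching DNA handles, amplify the candidate with a T7-tailed primer and confirm that it gives one RNA band.

If you already have handles for this sequence, gel-purify the 3.3 kb RNA instead, avoiding UV exposure, since tweezers need very little. Do this before annealing, because the short RNA will compete for the 5' side handle. Transcribing at 30 °C is worth one try, but a new kit is unlikely to help.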